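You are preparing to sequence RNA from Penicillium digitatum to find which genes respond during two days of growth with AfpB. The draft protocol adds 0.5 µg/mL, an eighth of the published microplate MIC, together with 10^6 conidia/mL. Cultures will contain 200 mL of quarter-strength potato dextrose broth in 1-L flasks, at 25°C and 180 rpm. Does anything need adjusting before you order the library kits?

AfpB can stop flask growth at concentrations far below its plate MIC. Under these conditions, one strain at least produces no measurable mycelium in 48 hours at 0.25 µg/mL, half your intended dose. Expect the draft protocol to leave nothing for RNA extraction from that strain.

To keep exposure continuous, add 0.03 µg/mL at inoculation. Biomass will be about 95% below the control, or around 0.05 g fresh weight per flask. That is enough for sequencing, although the expression changes will include the consequences of stunting.

To capture the acute response, grow untreated cultures for 48 hours, then add 1 µg/mL for 1 or 3 hours. Hundreds of genes respond even though the mycelium looks the same. Some move in the opposite direction during continuous exposure, so the protocols are not interchangeable.

If your strain or setup differs, first weigh harvests from untreated, MIC/4, MIC/32 and MIC/256 flasks, with a parallel plate MIC from the same spores and protein.

For your two-day question, change the dose to 0.03 µg/mL and plan around 0.05 g per flask.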